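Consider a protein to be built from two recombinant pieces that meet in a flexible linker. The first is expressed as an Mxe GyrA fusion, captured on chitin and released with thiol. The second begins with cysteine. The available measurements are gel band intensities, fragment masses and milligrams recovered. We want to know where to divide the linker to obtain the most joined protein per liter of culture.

Divide it just after a glycine, substituting one if necessary and tolerated, and build a reserve junction. The reason follows from tracking the molecules.

Let the cells make E moles of fusion. A fraction p hydrolyzes before harvest, giving fragment that cannot ligate. Thiol releases a fraction t of the survivors, of which a fraction L joins. Thus

Y = E × (1 − p) × t × L.

Choosing Lys, Arg or Gln from cleavage tables aims at high t. However, at 25–37 °C their p can approach one half, while for Gly it tends to stay below one tenth. With E and L equal, Gly then wins whenever its t exceeds 0.5/0.9, or a little over half, of its rival's. Gln may also reduce L, though that is less certain.

Each term suggests a step. To find p, express unlabeled protein for six hours at 25 °C and run a thiol-free gel. Every hydrolysis leaves one free intein, and staining scales roughly with mass, so

p = (I/Mi)/(I/Mi + F/Mf),

where I and F are the intein and fusion intensities and Mi and Mf their masses. If p is large, shift the junction or try 18 °C. Compare E × (1 − p), since cooling reduces E.

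To make t adequate, follow thiol-free chitin binding with at least 12 hours in 200 mM MESNA and strongly buffered HEPES, pH 7.4, at room temperature. Check for residual fusion on the beads and the +124 Da thioester.

L requires a sound partner, so consider protease exposure of its cysteine, as Ssp DnaB may cleave prematurely. Test ligation as near 1 mM as possible before purchasing isotope. Complete homodimers scale as L², making religation of leftovers worthwhile. Persistently low L with soluble pieces suggests split-intein trans-splicing in vitro, at the price of more mutations. Assay function either way.

The algebra is general, but glycine's advantage is thinly documented, inconsistent across labs and unranked against Ala. Measure it yourself, and assume nothing for other inteins or structured sites.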